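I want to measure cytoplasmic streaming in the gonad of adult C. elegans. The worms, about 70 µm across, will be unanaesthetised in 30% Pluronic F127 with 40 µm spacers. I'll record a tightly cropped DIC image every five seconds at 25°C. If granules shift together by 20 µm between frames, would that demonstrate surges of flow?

Best answer: You're trusting a light contact to hold your reference frame still. Modest changes in how surfaces meet can transform their mechanical effect. Withdrawing a pyramidal probe from a cell nucleus can raise its tension signal, for instance, while withdrawing a cylindrical one doesn't.

Your contact is worm against glass, and your surges could be the whole animal slipping. Adults in this gel can move about 24 µm per frame with those spacers, against 120 µm uncompressed, so that result wouldn't establish flow.

Use 30 µm beads to flatten them to slightly under half their diameter, which should leave 1–2 µm and is well tolerated for ten minutes. Reports from other labs are mixed, so widen the crop, track a body-wall landmark in several animals, and measure granules relative to it.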